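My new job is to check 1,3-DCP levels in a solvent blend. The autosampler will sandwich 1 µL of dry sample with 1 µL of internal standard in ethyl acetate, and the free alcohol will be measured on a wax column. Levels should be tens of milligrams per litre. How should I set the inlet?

Most people would fear tailing from the hydroxyl group, but a polar wax column suits alcohols.

A chloropropanol in a sandwich injection does remind me that forcing a formation step can backfire, as when an overly rich mineral bath gives disordered enamel. With MSTFA in the syringe, the response can be greatest near 100 °C, probably because hotter liners lose the reagent mid-reaction. Evidence across labs is mixed, so that method would call for a temperature scan.

But that requires a reagent to lose and a derivative to form. My second plug is only internal standard, and I'm measuring the alcohol itself. The inlet's one task is prompt evaporation, so an ordinary hot setting is right. I'll use 220 °C with a deactivated liner, choose a split ratio that keeps peaks in range, and calibrate against the internal standard as usual.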